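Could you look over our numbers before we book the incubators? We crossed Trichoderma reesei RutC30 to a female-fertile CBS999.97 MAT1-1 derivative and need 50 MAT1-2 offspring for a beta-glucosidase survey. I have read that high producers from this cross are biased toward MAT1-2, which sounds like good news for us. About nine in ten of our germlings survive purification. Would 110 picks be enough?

Most people would start where you have, allowing two isolates per wanted strain and treating the reported bias as a cushion. That would probably leave you with about 25. RutC30 is a mutagenized, rearranged parent, and only about a quarter of viable offspring from this pairing are MAT1-2. High producers are enriched relative to that scarcity, which does not make the type common.

1. Type 50–100 isolates chosen without regard to enzyme output to estimate your own fraction, p. The quarter is known from only one pair of parents, and its cause is unproven.
2. Find the smallest n for which np − 1.645√(np(1−p)) ≥ 49.5. This gives about 95% assurance of 50 strains and requires 243 isolates if p is 0.25.
3. Recalculate at your lower confidence limit. If that is 0.20, you need 305 isolates, or about 340 picks after dividing by 0.9. Book for that provisionally.
4. Pick every germling from sparsely seeded water-agar plates, type against both fertile testers, and compare the final fraction with p.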